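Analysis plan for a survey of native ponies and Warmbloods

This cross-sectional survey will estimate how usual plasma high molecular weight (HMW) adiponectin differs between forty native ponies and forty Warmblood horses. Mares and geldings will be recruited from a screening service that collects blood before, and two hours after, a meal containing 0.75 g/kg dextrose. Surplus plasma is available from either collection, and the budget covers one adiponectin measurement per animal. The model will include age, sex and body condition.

Only plasma drawn immediately before the dextrose meal will be assayed, following a standard withdrawal of hay and concentrates lasting at least three hours. A missing sample will be replaced by a new resting draw on another day, never by the two-hour tube.

The meal can raise HMW adiponectin by roughly a fifth to a half despite stable total adiponectin. Because the rise varies and tends to be greater in ponies, even uniformly timed post-test samples could hide or create a group difference. No fixed correction will be used to estimate resting values.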